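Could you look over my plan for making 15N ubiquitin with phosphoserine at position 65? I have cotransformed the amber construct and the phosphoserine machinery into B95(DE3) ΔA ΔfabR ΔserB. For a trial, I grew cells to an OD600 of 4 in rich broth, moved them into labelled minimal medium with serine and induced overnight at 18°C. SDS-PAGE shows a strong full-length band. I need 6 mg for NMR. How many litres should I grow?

Change the growth protocol before scaling up. Your strain lacks release factor 1, so near-cognate tRNAs can fill the amber position with ordinary amino acids. After dense growth and cold expression, up to 90% of that band could lack phosphate.

1. Grow about ten fresh colonies overnight at 37°C in 25 mL of buffered, glucose-rich, non-inducing medium with antibiotics.
2. Dilute 1:100 straight into complete labelled medium, such as Celtone complete, using 100 mL per 500 mL baffled flask.
3. Shake at 37°C and 200 rpm. Add 1 mM IPTG at an OD600 of 0.6–0.8, without concentrating the cells.
4. Stay at 37°C unless solubility forces you towards 25°C.

Expect roughly 80–90% phosphorylation. Evidence across sites is thin, so first try 25, 30 and 37°C in unlabelled medium. Run purified samples on Phos-tag beside ordinary ubiquitin, and divide shifted intensity by shifted plus unshifted intensity.

Choose the highest fraction. Your volume in litres is 6 mg divided by the product of that fraction, purified yield in mg/L and subsequent recovery. Confirm the labelled batch by Phos-tag and mass spectrometry.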